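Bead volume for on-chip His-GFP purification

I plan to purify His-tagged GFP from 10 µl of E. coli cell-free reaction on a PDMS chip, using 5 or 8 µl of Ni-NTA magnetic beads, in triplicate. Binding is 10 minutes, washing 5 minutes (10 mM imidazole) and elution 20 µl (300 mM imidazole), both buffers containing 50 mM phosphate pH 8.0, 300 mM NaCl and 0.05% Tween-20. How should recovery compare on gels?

Both buffers contain Tween-20, which raises the question of whether detergent could change binding to the beads or losses to the PDMS. At 0.05%, it is a routine Ni-NTA additive. It is nonionic, does not chelate nickel or unfold GFP, and mainly reduces bead clumping and adsorption to walls. Both bead volumes receive the same concentration, so it should not distort the comparison.

What sets recovery is bead capacity relative to the protein supplied. A 10 µl cell-free reaction might contain roughly 1 to 10 µg of GFP, while magnetic bead suspensions bind from a few tenths of a microgram to several micrograms per microlitre, depending on the product.

Expect 8 µl to recover as much as 5 µl or somewhat more. If capacity or capture within 10 minutes is limiting, the band near 28 kDa could be up to about 1.6 times stronger. If 5 µl already captures nearly everything, the bands will match. Load equal fractions of input, flow-through and eluate, and choose 5 µl if its flow-through is already depleted of GFP.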